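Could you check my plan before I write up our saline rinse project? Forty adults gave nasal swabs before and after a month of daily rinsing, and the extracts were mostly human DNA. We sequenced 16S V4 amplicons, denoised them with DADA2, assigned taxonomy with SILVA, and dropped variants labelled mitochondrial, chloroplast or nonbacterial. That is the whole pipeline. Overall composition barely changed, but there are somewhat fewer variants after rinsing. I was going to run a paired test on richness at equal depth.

Your paired analysis is appropriate. Fewer taxa alongside stable composition would raise a processing concern in host-rich shotgun data, where aggressive Bowtie2 alignment against the human genome can sharply lower Sylph species counts. The deciding detail here is that you sequenced 16S amplicons and excluded unwanted variants by their taxonomic labels. No read was discarded for a short match to a human reference, so comparing host alignment settings would answer nothing about your result.

Carry on with the ordinary workflow. Use extraction blanks to identify contaminants, which matter in low-biomass swabs, and make sure visit is not confounded with sequencing batch. Choose a common depth from rarefaction curves of the retained bacterial reads. Subsample repeatedly to that depth and average the observed variant count for each swab. Subtract each person's baseline from their follow-up value, apply a Wilcoxon signed-rank test, and give the typical change with its confidence interval.

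Describe the outcome as a change in variant richness over the rinsing period. Attributing it to rinsing would require a control group.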